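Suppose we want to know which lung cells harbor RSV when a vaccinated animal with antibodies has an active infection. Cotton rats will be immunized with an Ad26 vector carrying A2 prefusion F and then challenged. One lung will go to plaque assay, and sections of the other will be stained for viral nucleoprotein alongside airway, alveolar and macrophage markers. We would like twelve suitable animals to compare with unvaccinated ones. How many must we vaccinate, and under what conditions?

An animal is useful here only if it passes two tests: it seroconverts, and it then has culturable lung virus. Let s be the probability of the first, and b the probability of the second given the first. From N vaccinated animals, the expected yield is N × s × b. Twelve therefore requires N = 12/(s × b).

Consider the conventional choice, challenge with 10⁵ pfu of A2. With this vaccine, seropositive cotton rats almost never yield virus from the lung, so b is close to zero and N becomes impractical. Lowering the vaccine dose alone mainly adds infected animals without antibodies, which fail the first test.

Next consider 10⁶ pfu of A2. This leaves b near zero, and it tends to increase alveolitis regardless of vaccination, which clutters the sections. Counting lungs positive by NS1 RT-qPCR would enlarge the tally, but only by changing the definition, as RNA is not proof of infectious virus.

That leaves the strain. RSV B Wash 18537 often remains culturable in seropositive animals, provided vaccination was barely sufficient for seroconversion. The product s × b is roughly 0.5 at 2×10⁵ particles and 0.2 at 6×10⁵. At 10⁶ or more it is small again. Strain and vaccine dose must therefore change together, and the argument holds whatever causes the strain difference.

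Substituting gives about 24 animals at the lower dose or 60 at the higher. These are averages, so a margin is needed.

We will thus give 30 animals 2×10⁵ particles once intramuscularly, measure antibodies at week 7, and challenge them and mock-vaccinated controls intranasally with 10⁵ pfu of B Wash. On day 5 we will collect both lungs, using an antibody that recognizes subgroup B nucleoprotein to map infected cells in the seropositive, plaque-positive animals.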